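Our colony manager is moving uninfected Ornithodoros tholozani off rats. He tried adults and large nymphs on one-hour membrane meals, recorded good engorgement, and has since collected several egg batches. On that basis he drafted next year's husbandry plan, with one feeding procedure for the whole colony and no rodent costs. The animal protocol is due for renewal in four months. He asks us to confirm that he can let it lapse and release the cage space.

Giving up the rats depends on getting the next hatch through its first meal, and his records cover only older ticks. The larvae are apparently too little to attach to a membrane and feed. Under this draft, the adults could thrive while hardly any new nymphs replace them.

The plan needs a separate larval procedure, which is overnight immersion. Between days 14 and 32 after hatching, he should transfer groups of five into 1.5 mL conical tubes holding 100 µL of heparinized bovine blood. It must be PCR-negative for Borrelia and no older than seven days. After a night in a 35°C water bath, the larvae need three phosphate-buffered saline rinses and drying on tissue. Those that filled should be housed alone in ventilated tubes at 25°C and 80% relative humidity without light. The others can try again the following week.

Because the procedure has a limited track record, he should start small and record duration, feeding, deaths and moults. We recommend keeping the renewal open until larvae fed this way have become nymphs in his own facility.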